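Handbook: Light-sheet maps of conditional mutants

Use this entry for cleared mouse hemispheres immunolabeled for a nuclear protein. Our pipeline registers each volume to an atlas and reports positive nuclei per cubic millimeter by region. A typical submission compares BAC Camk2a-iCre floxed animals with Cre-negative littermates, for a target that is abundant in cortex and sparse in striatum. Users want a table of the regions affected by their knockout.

These counts arise when software detects nuclei above a brightness threshold, so deletion, cell death and poor antibody penetration all lower them. It is tempting to dismiss deletion for interneurons, yet this driver recombines in some 80% of striatal cholinergic interneurons.

1. Include a choline acetyltransferase (ChAT) channel, and check labeling at depth. This identifies the cells independently of the target.
2. In controls, find the fraction f of target-positive striatal cells that carry ChAT, because it determines how much signal is at stake.
3. In a reporter cross, find the labeled fraction r of ChAT cells. Use confocal sections if fluorescent spiny neurons obscure them.
4. Predict the remaining signal as 1 − f × r, assuming other expressing cells are untouched and protein has turned over. Efficient deletion of a mainly cholinergic target should cut counts by 80–90%.
5. Report target and ChAT densities together. A fall in the target alone indicates deletion in surviving interneurons.
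6. Check each striatal subdivision separately, since the benchmark has modest support and applies to young rostral dorsal tissue.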